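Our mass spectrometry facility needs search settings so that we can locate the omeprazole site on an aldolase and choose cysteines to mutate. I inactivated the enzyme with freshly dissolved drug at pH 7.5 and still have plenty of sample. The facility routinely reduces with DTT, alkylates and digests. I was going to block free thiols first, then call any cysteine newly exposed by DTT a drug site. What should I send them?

That scheme finds only sites that DTT releases, so it could miss yours. Without acid activation, omeprazole can leave adducts that survive reduction, probably because cysteine bonds directly to benzimidazole carbon 2. Those cysteines would never take your second label.

First, measure activity and free thiols before and after 15 minutes with 5 mM DTT. Centrifuge, desalt and remeasure protein before each Ellman's assay in SDS. If both recover, a disulfide is likely and your scheme is reasonable. If neither does, repeat the reduction in denaturant to test for a buried disulfide.

For a resistant adduct, request tandem spectra of the DTT-treated protein, with both benzimidazole-only and two-ring adducts as variable cysteine modifications. The pyridine portion is often lost, and simple methoxybenzimidazolyl substitution calculates to +146.05 Da. The proposed bond rests on little direct evidence, so allow for shifts a few daltons away and inspect the spectra.

Then mutate each modified cysteine separately and retest inhibition, because some may carry drug without affecting activity.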